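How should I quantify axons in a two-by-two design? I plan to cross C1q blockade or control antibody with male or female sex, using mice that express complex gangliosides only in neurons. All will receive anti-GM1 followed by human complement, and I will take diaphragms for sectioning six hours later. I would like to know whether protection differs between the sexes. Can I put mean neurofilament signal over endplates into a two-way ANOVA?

Change the outcome to the percentage of terminals with normal shape. In this model at six hours, neurofilament often breaks up while remaining stained over the endplate, and signal software can miss protection altogether. A factorial design won't repair that, and you could conclude that blockade fails in both sexes.

Write your criteria first. Distinct, continuous branches are normal, while fragmented or absent staining is abnormal, whatever the brightness. Pick endplates in the bungarotoxin channel only, with 100 or more per mouse as a practical target. Have someone classify them without knowing treatment or sex, then calculate one percentage per mouse.

The pieces probably hold enough signal to pass as intact, but a true loss obscured by uneven staining, thresholds or small groups remains possible. Scoring by eye picks up the protection in either case.

Check that anti-GM1 exposure is similar in all four groups, and view the scores beside complement deposition and breathing. Then test treatment, sex and their interaction on percentage normal, with the mouse as your unit.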